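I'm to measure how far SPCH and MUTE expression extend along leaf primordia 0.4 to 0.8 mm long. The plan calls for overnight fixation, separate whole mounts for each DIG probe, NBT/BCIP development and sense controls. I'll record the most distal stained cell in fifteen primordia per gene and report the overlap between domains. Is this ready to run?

Each boundary will be set by the last thing I can see. When a signal thins from a dense patch into scattered sources, a method may register the patch and lose the stragglers, so the measured edge falls inside the real one.

Here the patch is the basal SPCH zone. NBT/BCIP can miss isolated expressing cells beyond it, probably through low sensitivity. That doesn't happen in every species, but if it does in ours, I'll report too short a domain and too little overlap with MUTE. Blank sense controls won't warn me.

So the detection needs changing first. I can keep the separate DIG hybridizations, but I'll quench endogenous peroxidase and use mouse anti-DIG, peroxidase-conjugated anti-mouse and Alexa Fluor 488 tyramide. After two days in ClearSee with 1% Calcofluor White, I'll take confocal stacks from base to tip and measure to the last epidermal cell containing clustered dots.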